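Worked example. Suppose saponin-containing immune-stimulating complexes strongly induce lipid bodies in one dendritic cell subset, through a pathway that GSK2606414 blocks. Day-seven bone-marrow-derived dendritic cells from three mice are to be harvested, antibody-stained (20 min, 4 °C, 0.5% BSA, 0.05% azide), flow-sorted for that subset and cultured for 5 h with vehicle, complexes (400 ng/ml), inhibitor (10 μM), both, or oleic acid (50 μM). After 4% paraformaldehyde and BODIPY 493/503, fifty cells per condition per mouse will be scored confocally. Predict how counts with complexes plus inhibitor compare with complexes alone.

Your two key groups share the same harvest, staining, sort and dose of complexes, so with matched DMSO, the question is whether any of that handling could mask the inhibitor's effect.

Harvesting and sorting can stress dendritic cells and may add some lipid bodies. That background should appear in both groups, and would hide the difference only if it pushed counts near their ceiling, which is unlikely against a strong induction. It might not cancel perfectly, because the inhibitor could also suppress stress-induced droplets, but your inhibitor-only and vehicle groups measure that contribution. Oleic acid will show whether the sorted cells can still make more droplets.

Azide could also disturb lipid metabolism by inhibiting respiration. However, the exposure is brief and cold, the inhibition is reversible, and sorting and resuspension dilute it enormously. It is unlikely to blunt a five-hour response in fresh medium.

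You should therefore see clearly fewer lipid bodies per cell with complexes plus inhibitor than with complexes alone. Counts should fall towards the inhibitor-only level, probably close to vehicle, with some basal droplets remaining. Judge the completeness of the block by comparing the rise from vehicle to complexes with the rise from inhibitor alone to the combination. The first should be large and the second small.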